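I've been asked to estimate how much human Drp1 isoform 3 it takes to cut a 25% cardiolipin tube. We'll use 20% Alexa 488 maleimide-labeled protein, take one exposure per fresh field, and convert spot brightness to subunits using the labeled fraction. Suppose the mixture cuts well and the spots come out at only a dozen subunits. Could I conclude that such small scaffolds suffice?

Bleaching is the obvious objection, but each field is exposed only once. I'm less comfortable multiplying up from a marked minority, which assumes that marked and unmarked molecules are interchangeable. If marking does harm, the majority keeps the process running and conceals it. Good cutting might reflect only my unlabeled 80%. If the conjugate joins scaffolds poorly, multiplying by five undercounts them, and I'd report too small a machine.

Alexa 488 on Drp1's cysteines can eliminate lipid-stimulated GTPase activity and may cost membrane binding too. Labs don't all get the same results, so I need to examine our conjugate alone. I'll run malachite green assays on 1 µM protein beside wild type, with and without cardiolipin liposomes (100 µM lipid), and reject it if the two rates are alike. It must also remain on tubes after a ten-minute incubation and wash. Failing that, I'll put a C-terminal mEGFP fusion through both tests, since GFP also impairs Drp1, before imaging it 1:1 with unlabeled protein.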